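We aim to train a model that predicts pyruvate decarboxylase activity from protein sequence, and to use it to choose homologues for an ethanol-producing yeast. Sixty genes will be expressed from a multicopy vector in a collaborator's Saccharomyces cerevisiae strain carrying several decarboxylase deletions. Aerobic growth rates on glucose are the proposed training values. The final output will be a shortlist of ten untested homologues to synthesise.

The shortlist depends on whether the training values distinguish good enzymes from poor ones. An inherited deletion host can hold enzymes some 30-fold apart in activity to the same slow growth. Normalising to the native gene would then score them all near one, and the model would be fitted largely to noise. We will therefore qualify the host before collecting training data.

1. We will grow the wild-type parent and the deletion host carrying empty vector, native PDC1 or a known weak but functional decarboxylase. All will be replicated in the screening medium.

2. We will estimate each rate as the slope of ln(optical density) against time during exponential growth. We will then calculate native rescue as a fraction of the parent's rate, and the difference between native and weak rescue.

3. Growth will be accepted if native rescue reaches most of the parent's rate, with about 70% as our guide, and exceeds weak rescue well beyond replicate scatter. An intermediate outcome will require activity assays to confirm the rankings.

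4. If the two rescues are alike, or native rescue is far below the parent, growth rates will be excluded from training. We will use activity per milligram of extract protein instead. We will report the host as unsuitable without assigning a cause, which these controls cannot identify.

5. If native rescue is very slow and sixty extract assays are impractical, we will remake the necessary deletions with Cas9 in a healthy parent and repeat steps 1 to 3. A newly built host has restored separation in practice, although other strain changes may have contributed.

6. We will fit the model to the accepted measurements and evaluate it on held-out groups of related sequences. Any model trained on growth will be described as predicting growth, which follows activity only loosely even in a good host.

7. We will synthesise the ten highest predictions and choose among them by measured activity and ethanol production.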